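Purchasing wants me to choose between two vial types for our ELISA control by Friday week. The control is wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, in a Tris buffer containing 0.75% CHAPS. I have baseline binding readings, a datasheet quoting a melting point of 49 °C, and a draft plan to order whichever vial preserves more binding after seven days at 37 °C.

Binding losses arise from both slow ageing and outright unfolding. That 49 °C describes detergent-free protein; in this much CHAPS, the midpoint appears to be near 37 °C. I would be ranking vials on half-unfolded material and might buy the wrong ones.

Detergent effects are inconsistent across proteins, so I will check with tryptophan fluorescence melts, with and without CHAPS. Then I will compare vials 10–12 °C below our formulation's midpoint and beneath its onset, probably near 25 °C, against a −70 °C reference. That comparison will guide the order.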